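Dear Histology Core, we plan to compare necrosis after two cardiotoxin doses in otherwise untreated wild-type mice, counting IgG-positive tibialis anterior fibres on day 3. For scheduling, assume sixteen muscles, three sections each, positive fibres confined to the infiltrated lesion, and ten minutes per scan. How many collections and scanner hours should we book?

Your booking depends on one stain defining a population, which overcounts whenever changed conditions let other cells acquire it. In fly ovaries, for instance, a green label for mutant cells can appear in normal cells at later stages, probably because its repressor is overpowered.

For that to matter here, there would have to be permeable survivors. Autophagy-attenuated muscle can contain many: normal-looking fibres outside the infiltrate take up IgG yet apparently live, and need separate scoring and a later collection.

Your mice are wild type, and your positive fibres lie within the infiltrated lesion, where conventional counting is adequate. Book one day 3 collection and eight scanner hours for the 48 sections, and count IgG-positive fibres as necrotic.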